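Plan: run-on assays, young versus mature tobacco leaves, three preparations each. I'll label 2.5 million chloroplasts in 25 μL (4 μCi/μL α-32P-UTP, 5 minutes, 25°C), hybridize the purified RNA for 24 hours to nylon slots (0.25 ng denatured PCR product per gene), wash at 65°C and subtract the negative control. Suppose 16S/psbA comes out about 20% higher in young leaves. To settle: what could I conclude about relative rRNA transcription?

For slot intensity to track transcription, I need the immobilized DNA to be in excess over all the complementary RNA, labelled or not. So I'll check the amounts. Assuming a product of roughly 500 bp, 0.25 ng provides about 0.8 fmol of complementary strand, and only part of that will be accessible on nylon.

The purified RNA also contains everything the chloroplasts held before labelling. At a rough 10,000 to 100,000 ribosomes each, 2.5 million chloroplasts bring 40 to 400 fmol of unlabelled 16S rRNA, about 50 to 500 times the slot's capacity. The psbA message is also abundant and stable, and a rough thousand copies per chloroplast would give 4 fmol, again above capacity. Incomplete hybridization could soften the competition, but over 24 hours I'd expect the 16S slot to be at or near saturation, and quite possibly the psbA slot too.

A saturated slot captures a fixed amount of RNA, so its signal reflects the labelled fraction, roughly new synthesis divided by the existing pool. Would taking a ratio cancel that? Only if the relative pool sizes stayed constant, and both rRNA and psbA RNA levels change with leaf development. A 16S pool just 17% smaller in young chloroplasts, or a psbA pool 20% larger, could produce the whole result with no change in transcription. Developmental differences could easily exceed that. Stringent washing and background subtraction won't help, because the competing RNA is a perfect match.

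I therefore couldn't conclude that relative rRNA transcription is 20% higher in young leaves, or even that it is higher at all. I'd repeat with about 1 μg of DNA per slot, roughly 3 pmol, and confirm for both leaf ages that signal is proportional to RNA input and that the ratio holds when the DNA is varied. Only then would I interpret it as 16S transcription relative to psbA.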